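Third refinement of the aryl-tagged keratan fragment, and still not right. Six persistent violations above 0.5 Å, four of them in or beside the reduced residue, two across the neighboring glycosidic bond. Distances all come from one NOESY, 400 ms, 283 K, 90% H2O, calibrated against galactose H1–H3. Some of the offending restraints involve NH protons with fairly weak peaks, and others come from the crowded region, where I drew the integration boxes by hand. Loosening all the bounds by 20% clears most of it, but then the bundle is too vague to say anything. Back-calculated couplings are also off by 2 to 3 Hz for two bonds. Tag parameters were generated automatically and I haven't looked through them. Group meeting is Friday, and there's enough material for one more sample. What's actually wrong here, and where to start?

My best bet is biased distances, compounded by fitting one conformer to a flexible reduced residue. Spin diffusion at 400 ms can distort even your galactose reference, exchange weakens NH peaks, and overlap inflates volumes. Start at the computer:

1. Check the tag parameters, which takes about an hour. Look at alditol stereochemistry, amine geometry and protonation, charges and linker torsions.
2. Rerun without the NH restraints, then without the hand-integrated ones, then without both, to see which set drives the violations. Restore those as generous upper bounds or ambiguous restraints, keeping the clean ones tight.
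3. Inspect the two couplings. Values around 5 to 8 Hz suggest averaging, although strong coupling can mislead. If the clean data still conflict, use time-averaged restraints or an explicit-water MD ensemble.
4. Record a NOESY buildup at 50, 100, 150 and 250 ms on the existing sample. Recalibrate from the initial slopes and check against a second fixed distance. Use ROESY if the NOEs are weak.
5. Only then consider the last sample, in D2O for cleaner CH volumes and couplings. Exchanging the current one by lyophilization would save it.

If the weak NH is the tag's arylamine, raising the pH should slow its exchange. Screen up to about pH 10 with minimal buffer, after collecting the amide data. With a 2-aminobenzoate tag, the best pH for seeing it together with the linker amide may be 9 to 9.5, though other tags may differ. Check that the CH shifts are unchanged before pooling restraints from different pH values.

For Friday, aim for the first three steps. Defined rings with a mobile reduced end would be a legitimate result.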